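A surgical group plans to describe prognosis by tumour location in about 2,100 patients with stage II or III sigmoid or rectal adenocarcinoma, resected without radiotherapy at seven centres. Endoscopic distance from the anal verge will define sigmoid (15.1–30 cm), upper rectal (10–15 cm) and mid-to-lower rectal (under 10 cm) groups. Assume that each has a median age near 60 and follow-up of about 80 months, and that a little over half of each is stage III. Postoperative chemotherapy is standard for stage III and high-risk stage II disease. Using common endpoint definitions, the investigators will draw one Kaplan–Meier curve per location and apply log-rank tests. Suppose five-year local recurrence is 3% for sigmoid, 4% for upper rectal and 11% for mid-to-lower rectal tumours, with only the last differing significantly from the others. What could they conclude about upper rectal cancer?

I would first check what the endoscope does besides measuring. A flexible instrument can stretch or loop the bowel and overstate distance, moving some upper rectal tumours into the sigmoid group and making the two look alike. However, the same error would move lower tumours into the upper rectal group and raise its recurrence. With both proximal groups at only 3–4%, it is unlikely to conceal a true upper rectal risk near 11%.

Treatment also shapes these curves. Radiotherapy cannot have selectively suppressed rectal recurrences because nobody received it, and the shared chemotherapy policy, with similar stage mix, age and follow-up, leaves little reason to expect a large imbalance. The operation does vary with height, but that is part of the prognosis after resection that you want to describe.

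Finally, a non-significant difference does not establish equivalence. If the groups are roughly equal in size, the one-point gap between upper rectal and sigmoid tumours has a 95% margin of roughly two percentage points either way. That allows a modest excess, but one well short of the eight-point excess seen lower down.

They could reasonably conclude that, in stage II or III disease resected without radiotherapy, upper rectal cancer has a low five-year local recurrence rate, close to that of sigmoid cancer and clearly below that of mid-to-lower rectal cancer. This describes local control under the treatment given. Distant recurrence and survival need their own curves, and although 4% leaves little room for absolute benefit from radiotherapy, the study does not test that treatment.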